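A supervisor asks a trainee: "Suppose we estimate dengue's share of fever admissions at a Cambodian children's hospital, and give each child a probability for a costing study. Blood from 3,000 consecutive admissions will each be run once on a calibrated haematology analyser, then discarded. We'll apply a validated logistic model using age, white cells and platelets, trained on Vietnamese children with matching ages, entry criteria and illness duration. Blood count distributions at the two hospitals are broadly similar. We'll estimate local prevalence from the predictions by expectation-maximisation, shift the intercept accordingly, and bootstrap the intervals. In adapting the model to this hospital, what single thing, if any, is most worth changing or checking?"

Matching ages, entry criteria and illness duration removes several reasons for the model to transfer badly, particularly since platelets and white cells change quickly over the course of dengue. A single run on a calibrated analyser adds little error relative to the differences between children, and 3,000 admissions should make sampling error modest.

The adjustment needs more than that, though. Expectation-maximisation followed by an intercept shift works when only the proportions of the two classes change, while the predictor distributions within each class stay the same. That is plausible for children with dengue. It is much less secure for those without it, because that class is a mixture of whatever else causes fever locally. Typhoid, scrub typhus, malaria and other viral infections can lower platelets, white cells or both, and their shares can differ considerably between hospitals and seasons. If these are commoner in your hospital, the algorithm will count the excess as dengue and then raise every child's probability.

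The broadly similar blood counts do not settle this. A hospital with less dengue and more dengue-like illness can have almost the same overall distribution, in which case you would get back roughly the Vietnamese prevalence and have no sign that it was wrong. Validation in Vietnam cannot reveal that, and the bootstrap would simply put a narrow interval around the biased estimate. The costing would also suffer, because the costs of other diseases would be assigned to dengue.

I cannot tell how different the two mixtures are, but neither can your present design, and discarding the blood removes the chance to find out. The change most worth making is to keep plasma from a random sample across the whole study period and test it for dengue, using PCR or NS1 together with IgM. About 400 children would give a direct estimate within roughly four percentage points if prevalence is near 20%. Use those results to check calibration and refit the intercept, and the slope if necessary, because otherwise there is a real risk of a precise but wrong dengue share.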